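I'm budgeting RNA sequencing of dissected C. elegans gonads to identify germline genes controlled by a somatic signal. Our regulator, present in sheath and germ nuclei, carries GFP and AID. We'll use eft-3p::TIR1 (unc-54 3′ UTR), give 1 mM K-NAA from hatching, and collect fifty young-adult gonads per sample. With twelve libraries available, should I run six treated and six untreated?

Before dividing the libraries, notice that a single genetic element is your only evidence for where the change happens. Such elements can be active in overlooked cell types, and replication just repeats the misassignment. A zebrafish pacemaker reporter also lights up the heart's outer covering, making certain mutants seem rich in pacemaker tissue that they actually lack.

If your driver similarly reaches germ cells, genes regulated directly inside them will enter your list as responses to a somatic signal.

Strong germline depletion can occur with eft-3p::TIR1, probably from faint TIR1 expression. Laboratories disagree, so image before you sequence. Quantify germ-cell GFP with and without auxin, subtracting untagged background and using tagged, TIR1-free worms as the reference. Do this also for germline-only sun-1p and sheath-only lim-7p. Then allot four libraries each to sun-1p, lim-7p and the reference, all on auxin. Attribute changes to the sheath only if its driver leaves germline protein intact.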